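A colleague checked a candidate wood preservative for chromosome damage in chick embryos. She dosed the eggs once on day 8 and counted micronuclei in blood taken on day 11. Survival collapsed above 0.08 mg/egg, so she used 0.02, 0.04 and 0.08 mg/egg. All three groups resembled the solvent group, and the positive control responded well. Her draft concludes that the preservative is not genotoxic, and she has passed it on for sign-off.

This conclusion is premature. When toxicity holds the dose below 1 mg/egg, day-8 embryos can die at doses too small to induce micronuclei. She should retest with a single application on day 9, still sampling on day 11. Older embryos may tolerate roughly two to ten times more, although evidence covers few compounds. Above all, she must repeat range-finding, going beyond 0.8 mg/egg if solubility permits, then test at least three doses up to the new limit. Her old doses would waste any added tolerance. Dosing on three successive days has no demonstrated detection advantage.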